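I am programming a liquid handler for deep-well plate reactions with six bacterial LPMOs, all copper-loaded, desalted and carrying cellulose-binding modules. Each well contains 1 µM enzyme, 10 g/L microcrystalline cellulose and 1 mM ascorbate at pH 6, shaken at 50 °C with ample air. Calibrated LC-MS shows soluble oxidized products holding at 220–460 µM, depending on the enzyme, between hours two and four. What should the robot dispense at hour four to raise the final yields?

Keep enzyme and ascorbate in separate reservoirs, because enzyme alone may be the better refill. With roughly one ascorbate used per cleavage, your soluble products explain less than half of what you supplied. Despite other losses, these wells may contain inactive enzyme and usable reductant. Refilling both can depress yield, probably through peroxide damage to the new protein.

Program five sets of replicate stalled wells for each LPMO. They should receive nothing, 1 µM enzyme, 1 mM ascorbate, both together, or 10 g/L cellulose with 1 mM ascorbate. Continue for about 20 hours, pass the contents through a filter plate, and digest the filtrates with endoglucanase. Measure oxidized dimers and trimers by LC-MS, account for dispensed volumes, and subtract the unfed wells.

Where enzyme alone works and the enzyme-free refills fail, inactivation was the limit. Enable the ascorbate channel only where it improves on enzyme alone. Too few LPMOs have been characterized to predict the penalty, so decide separately for all six, and retest before a second refill.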